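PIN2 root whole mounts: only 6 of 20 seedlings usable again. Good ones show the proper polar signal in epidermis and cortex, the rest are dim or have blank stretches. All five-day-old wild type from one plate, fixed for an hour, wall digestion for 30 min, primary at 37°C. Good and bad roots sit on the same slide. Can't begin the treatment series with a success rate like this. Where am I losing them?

You are most likely losing them at wall digestion and permeabilization. Good and bad roots on one slide argue against the antibody, and blank stretches suggest uneven access.

Next time, fix in fresh 4% paraformaldehyde with 0.1% Triton under vacuum, making sure every seedling sinks. Lay the roots apart on adhesive slides and cover them generously with enzyme. Using freshly prepared 2% Driselase, spun to remove solids, compare 30, 45 and 60 minutes at 37°C. Follow with 10% DMSO and 3% IGEPAL CA-630 for an hour. Choose the longest digestion that leaves the epidermis intact, and keep that enzyme lot for the series.

The other suspect is local drying or bubbles during the 37°C primary. Use a sealed humid chamber and enough liquid, or incubate overnight at 4°C.

Look at your existing slides first. Failures near the edge of the drop suggest drying, missing or torn cells suggest overdigestion or handling, and intact but blank cells suggest poor access. An anti-tubulin co-stain in the next run will confirm a preparation problem if it fails in the same patches, and gives you an exclusion criterion independent of PIN2 for the treatments.

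If slides remain erratic, process the seedlings free-floating in mesh baskets so reagents reach all sides.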